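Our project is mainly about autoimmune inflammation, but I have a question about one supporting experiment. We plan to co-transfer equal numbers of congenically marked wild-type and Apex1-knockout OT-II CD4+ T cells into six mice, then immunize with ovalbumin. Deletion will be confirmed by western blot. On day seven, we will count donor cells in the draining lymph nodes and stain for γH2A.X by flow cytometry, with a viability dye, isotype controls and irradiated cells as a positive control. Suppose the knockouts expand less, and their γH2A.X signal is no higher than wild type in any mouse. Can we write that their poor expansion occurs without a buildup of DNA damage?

Let's first ask whether we can trust the comparison. Co-transfer gives both genotypes the same host and antigen exposure, the western confirms deletion in the cells we test, and the irradiated control shows that the stain works. Six paired comparisons with no increase would be a reasonable observation about γH2A.X.

Next we need to know what happens to a damaged base in these cells. A glycosylase removes it and leaves an abasic site, which APE1, the product of Apex1, normally cuts so that repair can continue. Without APE1, those sites can accumulate in DNA whose backbone is still intact. But γH2A.X mainly reports signaling from double-strand breaks and stressed replication forks. The lesion we most expect from this knockout could therefore build up without raising our signal, though results differ across labs on whether γH2A.X stays low without APE1. Irradiation makes breaks directly, so that control says nothing about our ability to detect abasic sites.

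We might argue that replication would run into those sites and produce γH2A.X anyway. It can, but some lesions are bypassed, and cells that have stopped cycling have no forks to stall. Cycling wild-type cells also carry their own S-phase signal, which could mask an increase in a less proliferative knockout population.

Then we have to consider which cells reach the cytometer. Badly damaged knockouts may die and be cleared before day seven, and our viability gate removes dead ones that remain. We could be measuring the least affected survivors, with the missing cells accounting for the poor expansion.

So we shouldn't write that sentence, because it runs a substantial risk of excluding the very mechanism responsible. Since this is a supporting experiment, we can simply narrow the claim: "Apex1-deficient OT-II cells expanded less than wild-type cells, with no detectable increase in γH2A.X among viable donor cells on day seven." We should add that this leaves abasic-site accumulation and earlier loss of damaged cells open.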